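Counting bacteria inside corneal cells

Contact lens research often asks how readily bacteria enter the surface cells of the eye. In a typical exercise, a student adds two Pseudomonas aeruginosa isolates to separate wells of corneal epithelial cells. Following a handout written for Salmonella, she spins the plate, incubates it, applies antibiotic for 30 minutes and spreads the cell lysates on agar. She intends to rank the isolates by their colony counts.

A quick ranking could mistake surviving surface bacteria for invaders. When entry is around 0.01%, even 99.9% killing leaves ten outsiders per internalized bacterium before washing. Therefore, treat each isolate's entire inoculum, without cells, with increasing gentamicin concentrations for 30 minutes. Remove the drug, plate the whole sample, and select the lowest consistently sterilizing dose. Bordetella bronchiseptica can need about 1 mg/mL, tenfold the enteric standard, but Pseudomonas requires its own test. Omit the spin with cytotoxic isolates, since injured cells admit antibiotic and lose their bacteria.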